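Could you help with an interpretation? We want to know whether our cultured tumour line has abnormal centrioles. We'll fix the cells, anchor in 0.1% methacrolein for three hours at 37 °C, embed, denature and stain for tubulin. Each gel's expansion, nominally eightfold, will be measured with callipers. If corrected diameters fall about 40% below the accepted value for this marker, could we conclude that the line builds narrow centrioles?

Your interpretation assumes that a lengthy preparation works at least as well as a brief one. Many treatments have a best dose, beyond which unwanted effects outweigh the benefit. When dried root is ground in a magnetic freezer mill, for instance, top speed can give coarser powder than a middling speed, possibly because the striker can't finish its stroke.

Your top speed is the three-hour anchoring. It restricts the swelling of dense structures, probably by overfixing them, while the surrounding gel expands well. Callipers won't reveal that. Ordinary centrioles would expand about fivefold, and dividing by eight would produce the whole deficit you describe. So no, that result wouldn't establish an abnormality.

At your concentration and temperature, methacrolein has a narrow optimum of 7–10 minutes. Even 20 minutes costs about 15% of the diameter, and three hours costs a third. Anchor for eight minutes, remove the solution at once, and wash three times in PBS for five minutes each. Process a reference line of known centriole diameter alongside, and confirm on about 20 end-on rings that it expands as much as its gel before judging the tumour cells.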